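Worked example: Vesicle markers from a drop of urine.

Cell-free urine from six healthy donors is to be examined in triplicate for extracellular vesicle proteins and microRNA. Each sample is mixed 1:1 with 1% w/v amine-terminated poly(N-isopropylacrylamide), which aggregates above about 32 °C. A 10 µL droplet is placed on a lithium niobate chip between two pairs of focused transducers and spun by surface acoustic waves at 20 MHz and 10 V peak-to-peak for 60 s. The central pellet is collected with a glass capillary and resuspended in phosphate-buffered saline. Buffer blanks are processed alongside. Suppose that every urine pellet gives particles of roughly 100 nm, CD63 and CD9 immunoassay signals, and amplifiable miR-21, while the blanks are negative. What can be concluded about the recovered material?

I'll start with heat, because the droplet is tiny. Ten microlitres needs only about 0.04 J per degree. Ten volts peak-to-peak into a nominal 50 ohms is about 0.25 W, so if a tenth reached the liquid, it would initially warm by roughly 0.6 °C per second. The chip and evaporation carry heat away, so I would expect a plateau, roughly in the 30s or 40s Celsius, depending on coupling. Some warming is necessary, since the polymer must pass 32 °C to aggregate. Wholesale destruction of vesicles and their markers within one minute would take much higher temperatures, and the recovered particles, antibody epitopes and amplifiable RNA argue against that.

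Next I'll compare amounts. The droplet holds 5 µL of urine, which at a rough 10⁹ to 10¹⁰ vesicles per millilitre supplies 5 to 50 million vesicles, weighing a few to tens of nanograms. It also holds 50 µg of polymer, at least a thousandfold excess, so capture material is unlikely to run out. Could leftover polymer be the 100 nm particles? It redissolves on cooling, and the blanks contain the same polymer yet are negative. Complexes with urinary protein might add to the count, but would not by themselves explain both CD63 and CD9.

That excess of amine-bearing polymer could also collect uromodulin and protein-bound RNA, which buffer blanks cannot reveal. This limits claims about purity and where the miR-21 sits, but it does not undermine the evidence that vesicles are present.

I would conclude that the method recovers material containing small extracellular vesicles, with detectable CD63, CD9 and miR-21, from 5 µL of urine in all six donors. Yield, purity and biological activity remain unmeasured. To claim that the miR-21 is inside the vesicles, I would show that it survives protease and RNase treatment unless detergent is added.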